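**Background**

Round microglia glow brightly when a mixed rat brain culture is stained with the lectin IB4, while branched microglia may barely show. A treatment that makes these immune cells round up can therefore appear to multiply them.

X-ray scattering can mislead peptide chemists as well. They identify β-sheets by a peak at 4.8 Å, but some sheet-containing fibrils lack it, possibly owing to slanted packing, and get classed as having lost their sheets. In both cases, a sign of one form is taken to cover all forms.

**Exercise**

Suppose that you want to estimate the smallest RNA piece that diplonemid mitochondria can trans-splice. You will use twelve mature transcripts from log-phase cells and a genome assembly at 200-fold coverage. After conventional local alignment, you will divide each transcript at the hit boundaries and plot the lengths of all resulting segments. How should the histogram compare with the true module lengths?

**Solution**

Membership of a module is being judged by a single sign, so parts lacking that sign will be excluded. Close sequence agreement serves as the stain or the peak. The overlooked form is the module end rewritten by clustered A-to-I and C-to-U editing, which is common in diplonemids. Each such end can shorten a real module and create a false mini-module. Expect a histogram shifted towards small sizes, and possibly a spurious minimum.

Before plotting, test every unmatched segment against both neighbours. Retrieve slightly more than its length from each genomic flank, in transcript orientation, and continue the alignments ungapped, allowing genomic A to read as G and C as T. Distrust tiny extensions: with equal base frequencies, L bases in this two-letter comparison match by chance with probability 0.5^L. Merge convincing extensions into their modules, and plot only pieces with an identified genomic source.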